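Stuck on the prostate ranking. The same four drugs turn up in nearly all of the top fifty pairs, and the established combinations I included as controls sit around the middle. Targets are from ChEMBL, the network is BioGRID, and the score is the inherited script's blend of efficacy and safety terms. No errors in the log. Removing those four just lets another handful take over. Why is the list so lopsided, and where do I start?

The likeliest cause is a score that rewards drugs with many targets or highly connected ones. ChEMBL and BioGRID both favor well-studied biology, so removing four drugs just promotes the next best annotated.

Start by plotting each drug's average pair score against its target count and mean target degree, separately for efficacy and safety.

- If target count explains it, keep human single-protein measurements with pChEMBL of at least 6, remove duplicates, and average over targets instead of summing.
- If degree explains it, restrict BioGRID to human physical interactions and convert distances to z-scores against about 1,000 random sets matched for size and degree.
- If one term drives the total, standardize both before blending. Check the signs and whether missing safety data become zero risk.
- If the safety term penalizes short paths to toxicity genes, it may cancel efficacy, since synergistic pairs without warnings tend to lie near both disease and toxicity genes. If your controls rise without it, try random walk propagation followed by enrichment instead, though cardiotoxicity and neurotoxicity can still score backward.
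- If none of these fits, regress pair scores on the two single-drug scores. A nearly perfect fit means the script is really ranking individual drugs and needs a term for complementary disease coverage.

Change one thing at a time and watch the controls, holding a few back for a final check. Established prostate combinations often work through hormonal or independent effects, so they may never rank first. If they stay at chance, shortlist using measured prostate cell line responses in DrugComb and cap appearances per drug.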